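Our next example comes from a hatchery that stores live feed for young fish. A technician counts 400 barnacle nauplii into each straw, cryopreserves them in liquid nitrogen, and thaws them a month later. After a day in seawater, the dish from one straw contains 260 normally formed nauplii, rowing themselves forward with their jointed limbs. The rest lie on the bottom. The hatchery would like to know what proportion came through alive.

A swimmer count is produced by whatever bodies can still look normal and travel after thawing, so ask whether one original animal could supply two of them. With vitrified coral larvae, apparently it can. They are soft and covered in cilia, and pieces can swim away looking like smaller larvae. In that setting you must compare volumes with untreated controls before equating swimmers with survivors.

But these are barnacle nauplii. A nauplius has an exoskeleton and swims using three pairs of limbs, driven by muscles and coordinated by nerves. If it cracks in two, you get visibly broken parts, which cannot reshape themselves into miniature nauplii. Each normally formed swimmer is therefore one of the animals that went into the straw.

So do the familiar thing. Divide 260 by 400 and report 65% survival at one day, stating that your criterion was normal form and forward swimming. You need no volume measurements to justify that count. Repeat it for the other straws, and show unfrozen controls alongside so that the hatchery can see the background mortality.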